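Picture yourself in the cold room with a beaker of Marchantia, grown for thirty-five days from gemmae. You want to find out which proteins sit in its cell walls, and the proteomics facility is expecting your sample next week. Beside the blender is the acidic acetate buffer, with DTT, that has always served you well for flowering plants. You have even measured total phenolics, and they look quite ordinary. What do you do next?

You add TCEP, a phosphine reductant that works in acid, before you touch that switch. Otherwise, this plant can give you a nearly black extract, despite the DTT and that ordinary reading. Oxidized phenolics latch onto your proteins, and gel filtration won't get the color out afterwards. So use 10 millimolar TCEP together with 20 millimolar DTT and the phenolic adsorbent PVPP, put the pH back to 4.6, and then blend. Expect light brown. Whether you also gain protein hasn't been measured, so judge your preparation on a gel.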